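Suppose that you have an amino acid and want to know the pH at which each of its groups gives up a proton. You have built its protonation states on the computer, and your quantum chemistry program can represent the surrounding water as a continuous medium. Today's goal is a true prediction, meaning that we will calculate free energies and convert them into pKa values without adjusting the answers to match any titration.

Most of you would select IEF-PCM, and that is understandable. Yet with UAKS cavities, it can put these values about two units too high. Remember that we draw a boundary around the molecule, and the electrons do not stop there. Anions and zwitterions are especially leaky, and different solvent formulations handle the leak differently.

For this job, choose the older D-PCM and explicitly compensate for the escaped charge. Please write down both halves of that instruction. Together they buy you up to about one unit of accuracy, seemingly by lowering the upward bias. Drop the compensation and you lose the benefit.

Begin by optimizing the lowest conformer of each state in solution. IEF-PCM/6-31+G* is fine for that and for the thermal corrections.

Then ask Gaussian 09 for single points with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. Below the geometry, in the PCM section, type `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. That final entry is the compensation. Find it in your output, together with the cavitation, dispersion and repulsion contributions.

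Would a larger basis help? Usually it hurts, probably because these radii were fitted using small ones. Changing the cavity is more dangerous still, and can cost many units.

Now give the proton to water, making hydronium. Compute both exactly as you did the solute, so that errors have a chance to cancel. Take products minus reactants, including thermal corrections, with everything at one molar and 298 kelvin. Divide that free energy, in kilocalories per mole, by 1.364 and subtract 1.74. You now have your pKa.

How do you check it? For water autoionization, subtract 3.48 instead, and expect 15 to 16. Then look at signed errors for known compounds, group by group. Backbone groups typically miss by one or two units, and side chains by about three.

Finally, this preference rests on amino acids alone, so test known analogues before taking it elsewhere. If you fit an offset, IEF-PCM may serve equally well or better.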